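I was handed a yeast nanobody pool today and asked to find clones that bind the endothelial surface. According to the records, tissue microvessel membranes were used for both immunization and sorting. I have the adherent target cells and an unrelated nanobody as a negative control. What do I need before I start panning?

Those membranes probably carried extracellular matrix, and my cells will deposit some too. Matrix binders could therefore outnumber surface binders while still beating my control. Collagen lacks most matrix antigens, so I need the target cells' own matrix, decellularized without enzymes. In every round, starting with the first, I'll incubate yeast on it and move only the unbound ones onto live cells. I'll calculate recovered over applied for each surface and continue until cell recovery is well above both matrix recovery and my control.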